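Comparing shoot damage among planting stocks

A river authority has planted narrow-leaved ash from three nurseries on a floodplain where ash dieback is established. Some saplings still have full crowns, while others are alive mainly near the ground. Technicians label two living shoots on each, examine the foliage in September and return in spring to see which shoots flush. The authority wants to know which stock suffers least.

The usual approach is to average all labelled shoots within each stock. Its flaw is that a sapling with a dead crown often offers only vigorous collar sprouts for labelling. In common ash, these can show much less leaf necrosis and mortality than ordinary shoots, despite their susceptible host and extra leaves. The worst stock may therefore rank best.

With a sprout fraction f, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality. If half the shoots are sprouts and all of those survive, apparent mortality is halved. The evidence is thin and does not establish lasting resistance, so check the pattern in narrow-leaved ash as you proceed.

1. Label the terminal shoots of two reachable branches per sapling, recording shoot origin and crown dieback.
2. Count total leaves, necrotic leaves and leaf scars in September.
3. Record survival in spring. Enter shoots killed by girdling below the annual growth as missing, because their own leaves may not have admitted the fungus.
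4. Replace dead shoots with ordinary branch shoots, and dead saplings with symptomatic ones.
5. Graph necrosis and mortality against leaf count and origin within each plot and year. Treat very vigorous shoots as a separate class, starting with a cutoff of more than 20 leaves and adjusting it to your graphs. If they are rare, exclude and report them.
6. Fit linked binomial models to ordinary shoots, with tree and plot-by-year random effects. Model logit(necrosis probability) on stock, crown status and tree cover. Model logit(mortality probability) on those terms plus necrosis probability and defoliation.
7. Restore the vigorous shoots and see whether the ranking changes. If none of n sprouts dies, their mortality could still be about 3/n at the upper 95% limit, or higher if they are clustered.

Rank the stocks on ordinary shoots, with crown dieback reported alongside.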